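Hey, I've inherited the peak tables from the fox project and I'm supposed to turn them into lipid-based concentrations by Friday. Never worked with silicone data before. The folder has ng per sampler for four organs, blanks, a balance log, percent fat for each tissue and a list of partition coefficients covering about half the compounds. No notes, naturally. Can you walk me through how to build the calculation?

The lipid-based concentration is the silicone concentration times the lipid/silicone partition coefficient, K.

- Subtract the mean blank, flagging results below the blank mean plus three standard deviations.
- Divide by each sampler's clean, pre-exposure mass in grams.
- Divide by (1 + Kf) to correct for analyte in absorbed fat, where f is that sampler's fractional weight gain. Don't borrow gains, as organs can differ twofold or more regardless of fat content. Without post-exposure weights, flag results as uncorrected.
- Multiply by K for ng/g lipid. Check that it's lipid/silicone (typically tens) rather than silicone/water, and convert any logs or volume units.
- For missing coefficients, use published values or the median for similar compounds, flagged as estimates.

Don't divide by percent fat. It's for converting to wet weight and checking depletion.

For example, 2 ng in 0.1 g with K = 30 and f = 0.005 gives 600/1.15, about 520 ng/g lipid.

Ask today about recovery correction and exposure times. Unless equilibrium was confirmed, label results as provisional, since lean organs may read low.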